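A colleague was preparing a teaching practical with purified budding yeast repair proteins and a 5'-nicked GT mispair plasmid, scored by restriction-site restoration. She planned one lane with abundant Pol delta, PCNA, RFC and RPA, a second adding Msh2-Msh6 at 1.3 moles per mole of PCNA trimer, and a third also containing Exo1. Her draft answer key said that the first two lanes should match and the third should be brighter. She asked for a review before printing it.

The key could penalize students whose reactions worked. Expect lane two to be nearly empty of product, because at that ratio Msh2-Msh6 suppresses Pol delta strand displacement through PCNA interaction, with no need for mispair binding. Lane one should show product with one slow, flap-bearing fragment. Exo1 should bring back normally sized product in lane three, though not necessarily more than in lane one. Have students compare three with two.

This pattern is established for CC mispairs, so rehearse with GT, checking that extra PCNA rescues lane two.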